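Around the molt, a shore crab's hormone-storing organs turn almost transparent and tear very easily. One hormone is concentrated in just the bits you're likely to leave in the animal. Lose those, and you'll think that it has nearly all been secreted, while an evenly spread control peptide looks fine.

Now picture a bacterial film stained purple. You dissolve the dye in ethanol and read the colour. But treated films can keep more dye than controls do, hiding a real increase until you extract again with acetic acid. In each case, your number mixes up how much existed with how much you retrieved.

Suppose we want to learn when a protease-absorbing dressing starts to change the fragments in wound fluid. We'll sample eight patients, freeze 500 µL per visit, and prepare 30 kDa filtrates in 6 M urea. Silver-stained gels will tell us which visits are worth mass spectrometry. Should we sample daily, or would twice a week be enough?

Before opening the calendar, notice that we keep one fraction and throw the other away unseen. Whatever holds fast to the discarded part will look scarce, however often we look. Our filtrate is the tissue in the tube, or the ethanol. Our leftovers are the big proteins and the membrane, which probably hold peptides. So lanes will look too bare, and we might skip informative visits or credit the dressing with stopping proteolysis.

Here, unlike with the dye, the known fix goes in before the separation. Urea by itself recovers wound peptides badly. Add 0.05% RapiGest or 0.1% trifluoroacetic acid, wait 30 minutes, then filter, and you get more bands and more identifications. Try each against plain urea on 100 µL portions of one sample, and pick by unique peptides. Use that buffer for a daily pilot series to set your interval. And if someone hands you a sparse urea-only gel, thaw more fluid and re-extract before dropping that visit.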